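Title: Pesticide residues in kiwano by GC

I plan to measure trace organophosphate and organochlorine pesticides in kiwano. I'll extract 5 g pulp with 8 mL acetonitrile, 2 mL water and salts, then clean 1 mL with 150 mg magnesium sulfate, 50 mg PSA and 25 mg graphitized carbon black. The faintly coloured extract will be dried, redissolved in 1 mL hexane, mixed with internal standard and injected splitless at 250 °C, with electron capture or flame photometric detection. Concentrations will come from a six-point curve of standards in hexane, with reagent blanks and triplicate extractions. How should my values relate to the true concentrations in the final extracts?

I am comparing pesticides in fruit extract with pesticides in clean hexane, so I need both to pass through the injector equally well. In a splitless liner at 250 °C, active sites adsorb or degrade some analyte. Fruit co-extractives compete for those sites, letting more pesticide reach the column from a sample than from an equally concentrated standard.

Would my cleanup prevent that? PSA and carbon remove much of the acid, sugar and pigment, and hexane leaves some polar material behind. Still, the remaining matrix will greatly exceed trace pesticide levels, and the faint colour shows that some survives. Polar organophosphates can plausibly gain tens of percent, sometimes twofold or more, whereas stable organochlorines usually change much less. Selective detectors cannot correct something that happens upstream, and reagent blanks contain no fruit. My internal standard compensates only for compounds that experience the same enhancement.

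I could also lose planar pesticides on the carbon, or volatile ones during drying. That matters for estimating residues in the pulp, but it does not affect how accurately I measure what remains in the final extract.

I therefore expect my values to be too high for many organophosphates, especially at low concentrations, and closer to the truth for most organochlorines. I would prepare the curve in residue-free kiwano extract taken through the same cleanup and solvent exchange, or use standard addition. Comparing that slope with the hexane slope will show each compound's bias, and separate spikes before extraction will measure recovery.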